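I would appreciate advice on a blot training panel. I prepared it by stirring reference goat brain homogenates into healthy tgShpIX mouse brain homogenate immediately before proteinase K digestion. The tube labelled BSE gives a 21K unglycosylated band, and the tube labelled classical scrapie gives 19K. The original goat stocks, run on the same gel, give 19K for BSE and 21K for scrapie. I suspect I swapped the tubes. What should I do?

Matching bands to references is the usual check, though it can mislead after passage, when some recipients produce 21K from genuine BSE. That situation calls for individual blots and a comparison of transmission efficiency in ARQ, VRQ and bovine PrP mice. Your mouse brain was only a diluent, however. Nothing replicated in a recipient, so the goat patterns should be unchanged and a swap is the likely explanation. Withdraw both tubes, remake them one at a time in prelabelled tubes, and confirm them beside the original stocks before releasing the panel.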